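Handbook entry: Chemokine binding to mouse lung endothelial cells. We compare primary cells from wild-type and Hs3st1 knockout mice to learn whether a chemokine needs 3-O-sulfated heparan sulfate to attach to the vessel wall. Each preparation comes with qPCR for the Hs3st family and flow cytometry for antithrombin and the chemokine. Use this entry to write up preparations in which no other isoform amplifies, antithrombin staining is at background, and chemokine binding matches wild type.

1. Assume that 3-O-sulfate may remain, possibly most of it. Antithrombin recognizes only some motifs, and undetectable transcripts do not guarantee absent products, so both checks can miss the same material.
2. Quantify several 3-O-sulfated tetrasaccharides in both genotypes by LC-MS/MS against carbon-13-labeled standards, because routine disaccharide analysis misses them. Compare each species and their sum, since evidence on how much persists is limited.
3. Report that binding does not require HS3ST1-dependent, antithrombin-binding sites. List other 3-O-sulfated structures as untested, because the chemokine could still be using them.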